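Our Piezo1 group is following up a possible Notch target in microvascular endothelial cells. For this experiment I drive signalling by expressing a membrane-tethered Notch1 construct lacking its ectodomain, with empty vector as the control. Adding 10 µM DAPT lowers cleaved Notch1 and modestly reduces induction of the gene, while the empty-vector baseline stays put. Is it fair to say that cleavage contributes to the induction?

An inhibitor's effect points to its target only if it leaves the upstream stimulus intact. This becomes an issue with Yoda1, whose calcium signal DAPT can shrink by roughly 30%. Those experiments call for calcium measurements and corroboration with GI254023X.

Your construct, however, is a direct γ-secretase substrate, and you are not using Piezo1-mediated calcium entry to activate it. The ordinary interpretation therefore applies. Normalise everything to vehicle-treated empty-vector cells, compare induction with and without DAPT, and report that the result supports a contribution from cleavage.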